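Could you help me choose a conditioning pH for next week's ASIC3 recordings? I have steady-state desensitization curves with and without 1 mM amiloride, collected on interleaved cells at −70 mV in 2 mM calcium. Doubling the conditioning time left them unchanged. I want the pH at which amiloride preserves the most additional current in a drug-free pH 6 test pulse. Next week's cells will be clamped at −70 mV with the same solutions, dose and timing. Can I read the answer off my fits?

Yes, your existing fits are the right basis for this choice. Carrying an amiloride shift into a new experiment becomes misleading when the membrane potential changes. Positive voltage drives the charged drug out of the pore and nearly eliminates its effect on the desensitization midpoint. Your calibration and planned recordings are both at −70 mV, so that problem does not arise, and a voltage series would add nothing to this decision.

Fit each normalized curve to A = 1/[1 + 10^(n(pH50 − pH))]. Give each its own slope n, since amiloride tends to flatten the curve. Calculate the drug value minus the control value across your measured pH range, and choose the pH where the difference is largest. It will probably lie between the two midpoints.

Your calcium is matched, and you have already checked equilibration. Make up the conditioning solutions, verify their pH at recording temperature, and go ahead. Interleave drug-free controls as you did before, because the size of the shift can vary between batches of cells.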